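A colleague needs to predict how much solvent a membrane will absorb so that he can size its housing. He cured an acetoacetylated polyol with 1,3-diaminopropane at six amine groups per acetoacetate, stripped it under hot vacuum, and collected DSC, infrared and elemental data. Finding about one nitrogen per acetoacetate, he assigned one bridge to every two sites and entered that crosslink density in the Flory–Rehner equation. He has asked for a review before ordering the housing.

The order should wait, because the membrane may swell more than calculated. The weak step is converting nitrogen into bridges.

At this feed, many diamines attach only once. With a three-carbon spacer, the loose end can cyclize onto its own enamine, giving a six-membered aminal that apparently outlasts stripping. Such rings contribute nitrogen without restraining swelling, so a stoichiometric analysis can conceal a loose network.

He should soak a piece to equilibrium in the service solvent and size the housing from its measured dimensions. If he needs crosslink density, he should derive it from swelling or rubbery modulus.

His infrared spectrum also deserves another look. Ester absorption at 1739 cm⁻¹ and a band near 1238 cm⁻¹, without the ketone at 1714 cm⁻¹, would support ring formation, though they would not prove it.

For a tighter membrane, he should sample feeds closely from 1 to 2.5, expecting Tg to peak around 1.0–1.2 and then decline. A long diamine, which should give a plateau, provides both a control and a more forgiving replacement.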